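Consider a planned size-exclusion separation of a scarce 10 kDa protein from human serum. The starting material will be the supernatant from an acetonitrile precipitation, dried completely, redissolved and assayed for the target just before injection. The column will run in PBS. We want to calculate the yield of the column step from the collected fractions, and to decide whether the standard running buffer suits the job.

Let the serum contain an amount M of target. If a fraction p survives precipitation and reconstitution and is injected, the load is L = pM. If the column returns a fraction c, the collected amount is F = cpM. Dividing gives c = F/L, where F is the sum of concentration times volume over the target's fractions.

Now ask where PBS could cause solvent-related loss. In human serum diluted twentyfold, using it as the precipitation diluent makes small markers leave solution at lower acetonitrile percentages, erasing the 60–65% window available with water. That effect belongs to p, and it arises while buffer and acetonitrile are present together.

Here the extract is dried before it meets the running buffer. Whether salt, phosphate or pH underlies the effect, there is no acetonitrile left to precipitate the target. Measuring L directly also means that p cancels from the yield.

Buffered saline is therefore suitable for this step. Run the column in PBS as usual and report its percentage yield as 100 × F/L.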